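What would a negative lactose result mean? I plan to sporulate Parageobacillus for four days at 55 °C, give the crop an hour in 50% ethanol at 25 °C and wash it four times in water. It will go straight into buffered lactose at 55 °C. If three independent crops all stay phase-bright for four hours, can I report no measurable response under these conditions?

Best answer: Whenever processed material does nothing, ask whether the processing silenced it. A routine temperature treatment can wipe out a sensitive activity and leave appearances intact. With these spores, that happens when ethanol cleanup is followed by 30 minutes at 100 °C. Each activates on its own, but the sequence leaves sugar-triggered germination at 5% or less, so a responsive strain looks negative.

That failure needs the heat activation, and your spores go directly from the washes to the assay. Incubation at 55 °C is simply the normal germination condition, at which ethanol-activated spores can respond.

Go ahead with ethanol as your sole activation. Score 100–150 spores at zero and four hours, counting grey and dark ones as germinated. If fewer than about 5% change, report lactose germination as below quantification for four-day, ethanol-activated spores.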